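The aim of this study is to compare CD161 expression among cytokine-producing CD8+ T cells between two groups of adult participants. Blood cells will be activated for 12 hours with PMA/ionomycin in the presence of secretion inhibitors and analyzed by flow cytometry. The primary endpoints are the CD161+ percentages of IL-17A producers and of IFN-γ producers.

Most analysts would first gate on surface-stained CD161. That would understate both endpoints, because this activation apparently internalizes the marker. We will instead add clone DX12 with the cytokine antibodies after Foxp3-buffer fixation and permeabilization, which restores at least part of the signal.

Each endpoint will equal CD161+ producers divided by all producers within the CD8+ gate, counting surface and intracellular CD161 together. Because the extent of recovery is poorly established, we will calculate stimulated-to-unstimulated CD161+ frequency ratios under both staining orders in a few participants before comparing groups.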